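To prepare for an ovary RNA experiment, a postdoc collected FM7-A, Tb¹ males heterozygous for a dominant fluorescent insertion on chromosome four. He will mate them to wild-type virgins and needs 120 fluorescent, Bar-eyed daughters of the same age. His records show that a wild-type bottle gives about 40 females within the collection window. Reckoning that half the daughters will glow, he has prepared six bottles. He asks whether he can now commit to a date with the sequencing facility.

He should run a pilot before booking, because one half is an unsafe expectation. FM7-A is an X;4 translocation. Bar and Tubby are on the large piece, while the essential X tip and rDNA are attached to an unmarked fourth, Ts(4). His males need Ts(4) to live, so he cannot improve the yield by making them homozygous for the insertion. Daughters receiving the insertion normally miss Ts(4), have only one X tip, and survive less well.

Their fraction among daughters is p = tv/(tv + 1 − t), where t is the insertion's share of sperm carrying the large piece and v is their relative survival. Setting both to 0.5 gives one third, meaning 360 daughters to screen. That survival figure is rough and t is unmeasured. Because rDNA mediates X–Y pairing, Ts(4) might segregate away from the Y, making fluorescent daughters far scarcer.

He should score the pilot's sexes separately, divide 120 by the lower confidence limit of p, and convert that total to bottles using the pilot's own output of daughters. Then he can choose a date.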